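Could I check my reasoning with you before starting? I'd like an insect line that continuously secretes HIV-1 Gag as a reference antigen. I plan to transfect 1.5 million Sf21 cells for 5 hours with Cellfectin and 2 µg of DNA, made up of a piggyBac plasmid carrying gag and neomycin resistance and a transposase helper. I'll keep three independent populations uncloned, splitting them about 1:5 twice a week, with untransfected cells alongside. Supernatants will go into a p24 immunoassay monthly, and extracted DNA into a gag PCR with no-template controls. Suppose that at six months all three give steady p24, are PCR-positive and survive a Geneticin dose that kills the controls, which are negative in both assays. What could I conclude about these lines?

My first question is whether free plasmid could produce these results, since neither a gag PCR nor a p24 assay distinguishes it from integrated DNA. Two micrograms is roughly a few hundred billion plasmid molecules, so it could certainly mislead in the early weeks. But six months of twice-weekly 1:5 splits is about 50 passages, a cumulative dilution of roughly 10^35. Even with much slower growth, nonreplicating plasmid would be long gone. To persist, the circles would have to replicate and be inherited efficiently in all three populations. An ordinary piggyBac plasmid has no system for doing that in Sf21 cells, whereas the transposase provides a direct route into chromosomes. I don't consider free circles a serious alternative.

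I also wonder whether a minority of cells could supply the signal, since these are uncloned pools with different insertion sites and copy numbers. Some variation between cells is likely, and Geneticin survival doesn't show that every cell makes Gag. However, a substantial takeover by nonproducers would appear as falling p24 under comparable sampling conditions. Steady output argues against drift large enough to matter for your purpose.

I would conclude that you have three independently derived, stably transformed populations that retain gag and drug resistance and continuously release Gag antigen for at least six months, almost certainly from integrated copies. That is a sound basis for producing your reference antigen, and I would bank them. You would need junction sequencing only to claim particular insertion sites or piggyBac-mediated rather than random integration, and particle characterization only to claim that the antigen is in assembled particles.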